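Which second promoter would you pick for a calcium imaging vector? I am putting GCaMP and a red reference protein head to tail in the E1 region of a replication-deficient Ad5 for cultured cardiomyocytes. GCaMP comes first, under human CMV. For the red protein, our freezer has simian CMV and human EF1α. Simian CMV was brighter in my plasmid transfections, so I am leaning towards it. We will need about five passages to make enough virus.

Use EF1α, and give the two cassettes different polyadenylation signals. The extra brightness could cost you the sensor.

With simian CMV, GCaMP would be flanked by homologous promoters. Their roughly 61% identity sounds safely low, but short matching stretches probably suffice for recombination in replicating adenovirus. GCaMP could all but vanish by the third of your five passages, leaving a stock that titres well and turns cells red. Plasmid transfections cannot predict this because they involve no virus growth.

There are few data on how the loss varies between constructs, so confirm the EF1α version too. Purify the final virus, cut out GCaMP from its DNA and compare the digest with that of the plasmid. You want no new bands and no weakening of GCaMP against the backbone. For a number, divide the viral GCaMP/backbone qPCR ratio by the plasmid's ratio, treating this as a ceiling on intact genomes.

If you must have CMV for both, mix two single-cassette viruses and titrate their ratio, provided you can tolerate some singly labelled cells.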